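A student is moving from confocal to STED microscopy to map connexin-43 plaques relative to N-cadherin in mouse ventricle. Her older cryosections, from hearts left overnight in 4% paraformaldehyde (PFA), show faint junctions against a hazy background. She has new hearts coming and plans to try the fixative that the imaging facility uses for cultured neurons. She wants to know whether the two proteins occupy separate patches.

**1. What would a hasty result get wrong?**

It could blame the antibodies or microscope for junctions dimmed by fixation. Overnight PFA stains these targets poorly, and glyoxal recipes for neurons contain acetic acid. In heart, even 0.8% acid can cut N-cadherin signal-to-noise roughly sixfold. Finer resolution cannot recover antibody that never bound.

**2. How should she fix the new hearts?**

She should use 3% glyoxal in PBS, leaving out both acetic acid and ethanol. For 40 mL, she mixes 3 mL of 40% stock with 37 mL PBS and records the pH. She perfuses PBS and then fixative through the left ventricle, and immerses the heart overnight at 4°C. Light crosslinking probably keeps the epitopes accessible.

**3. How can she check that it worked?**

The evidence is limited, especially for connexin-43, so she should include 15-minute and overnight PFA controls. Dividing peaks by valleys in intensity profiles across the discs estimates signal-to-noise for each preparation. Connexin-43 should lie beside N-cadherin rather than overlap it completely.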